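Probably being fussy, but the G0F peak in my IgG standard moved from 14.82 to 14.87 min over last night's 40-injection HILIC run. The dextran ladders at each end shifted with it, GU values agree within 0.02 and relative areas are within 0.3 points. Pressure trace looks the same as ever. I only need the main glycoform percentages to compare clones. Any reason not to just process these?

No, go ahead and process them. A 0.05 minute shift over 40 injections is about 0.3%, which is ordinary HILIC drift, and your matching GU values and relative areas show that neither assignment nor quantitation has suffered. Use the same integration method throughout, and just check that the peak windows catch the main glycoforms in the first and last samples.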